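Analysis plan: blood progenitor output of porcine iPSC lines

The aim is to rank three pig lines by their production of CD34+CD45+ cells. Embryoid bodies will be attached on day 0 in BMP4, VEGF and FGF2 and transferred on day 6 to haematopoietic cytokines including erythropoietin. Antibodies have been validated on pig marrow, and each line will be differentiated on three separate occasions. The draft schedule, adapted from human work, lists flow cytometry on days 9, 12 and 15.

Sampling will be brought forward and made daily. In comparable dog cultures, double-positive cells appear around days 6–7 and can vanish by day 9, so all three draft dates could miss them and make a productive line look inactive. That timing comes from one protocol and apparently one line, and it cannot be assumed for pigs.

Separate wells will therefore be analysed each day from day 5 to day 9. Sampling will continue if the population is absent or has not yet declined, and will start earlier in a repeat run if day 5 is highest. Floating cells will be retained at the medium change, and the first appearance of round cells will be recorded.

Floating and adherent fractions will be measured separately. Yield per well will be the sum, over both fractions, of viable cell count multiplied by the double-positive proportion of live single cells. Lines will be ranked by mean peak yield, with each peak day reported. Total floating cells will not determine rank, because they can keep increasing after the progenitors have gone.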